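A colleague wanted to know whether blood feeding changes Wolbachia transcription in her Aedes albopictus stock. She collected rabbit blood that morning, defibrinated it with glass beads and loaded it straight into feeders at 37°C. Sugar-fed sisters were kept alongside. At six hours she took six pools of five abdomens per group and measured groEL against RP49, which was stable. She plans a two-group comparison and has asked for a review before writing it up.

Go ahead with the two-group comparison as planned. For each pool, subtract the RP49 Ct from the groEL Ct to obtain ΔCt, and express relative abundance as 2^−ΔCt. Compare fed and sugar groups on the ΔCt scale, treating pools as replicates, and report the fold change with its confidence interval.

Sugar versus blood can mislead when the meal contains serum or plasma inactivated at 56°C. That step disables components that would remain active in the midgut, and it can conceal a rise in Wolbachia transcripts. A claim about blood then needs a matched unheated group.

Her blood went from collection to the feeder on the same morning and was only warmed to body temperature. Her fed group is therefore already the unheated group, and its contrast with sugar is the one that best approximates natural feeding. Adding a heated meal would answer a question she has not asked.

She should describe the preparation and state her conclusion for this stock at six hours, as a change or no detectable change in transcript abundance.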